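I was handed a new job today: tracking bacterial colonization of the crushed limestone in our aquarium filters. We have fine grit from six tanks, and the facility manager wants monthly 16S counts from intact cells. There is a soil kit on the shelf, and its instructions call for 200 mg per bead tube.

My instinct is to load the grit, since bacteria cling to it. But even that little might bind released DNA or shelter cells, losing me more than I gain. Putting solids back tends to help with soil, compost and sludge, whereas alkaline sediment can lose nearly everything. Reports conflict, and grit may behave like neither, so I need a pilot.

I'll add two distinguishable strains, one gram-positive and one gram-negative, at about 10^7 cells each, and wait 15 minutes. Then I'll wash gently with 0.12 M sodium phosphate, pH 8 (800, 400 and 400 µL), including 50 mg acid-washed polyvinylpolypyrrolidone initially. Each wash gets 10 cold minutes at 500×g, and the pooled liquid gets 30 at 10,000×g.

With buffers unchanged, I'll bead-beat replicates of pellet, grit, and pellet plus grit. Digital PCR of single-copy markers gives recovery as total eluted copies divided by copies added. If adding grit lowers it, I'll omit the grit or extract it separately.

Established biofilm probably holds on harder than my spikes, so I'll also compare native 16S yields and profiles.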